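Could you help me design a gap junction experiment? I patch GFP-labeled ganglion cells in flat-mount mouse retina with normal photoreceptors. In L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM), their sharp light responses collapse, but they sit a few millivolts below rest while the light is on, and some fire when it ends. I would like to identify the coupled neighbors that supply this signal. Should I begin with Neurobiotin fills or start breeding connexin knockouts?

First establish that the signal needs a coupled neighbor at all. Your mixture can leave the OFF pathway partly active, probably because 40 μM DNQX incompletely blocks GluK1-containing kainate receptors on OFF bipolar cells. Some excitation would persist in darkness, fall away in light and return afterward, producing both your dip and your firing. Losing the sharp transients does not prove blockade.

Here is how I would proceed.

1. Record each cell in control medium, then L-AP4, then with D-AP5 and DNQX added. Include apparent ON cells, since L-AP4 can expose hidden OFF input.
2. Add the selective GluK1 antagonist ACET at 1 μM. This is the decisive step, and only now should you anticipate a nearly flat trace.
3. In every solution, give roughly 15-second steps from about 11 to 13.5 log photons/cm²/s.
4. Subtract baseline from the final five seconds of each step, following the lower voltage envelope to limit spike contamination. Examine firing after offset separately.
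5. Keep other cells in your original mixture for equally long, so that slow wash-in cannot pass for an ACET effect.

A dip that changes little with brightness and largely vanishes in ACET points to OFF leakage, and would not justify breeding knockouts. A melanopsin signal, including one relayed through gap junctions, should survive ACET as a slowly building depolarization. It needs roughly 12 log photons/cm²/s, grows with intensity and fades over many seconds. If you find that, combine Neurobiotin fills with melanopsin staining to help locate its source.

The evidence for leakage is narrow, the receptor location is inferred, and labs get mixed results, so let your own voltage recordings before and after ACET decide. A quiet multielectrode array would not settle this, because population spiking can miss a small hyperpolarization.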